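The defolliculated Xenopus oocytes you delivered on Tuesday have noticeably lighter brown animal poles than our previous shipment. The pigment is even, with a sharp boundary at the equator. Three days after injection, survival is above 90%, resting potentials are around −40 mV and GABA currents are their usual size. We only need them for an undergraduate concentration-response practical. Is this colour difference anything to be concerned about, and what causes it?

No, this is nothing to worry about, and you can use them for the practical as planned. Even pigment, a sharp equator, survival above 90% and resting potentials around −40 mV all describe healthy defolliculated oocytes, and your normal GABA currents show that they are expressing well.

The colour comes from melanin granules just beneath the surface of the animal hemisphere. The amount laid down during oocyte growth varies naturally between females, so healthy batches range from tan to almost black. This shipment most likely came from a different frog. The shade has no bearing on the concentration-response curves your students will get.

The appearances that do matter are changes in individual cells, so discard any that show the following:

1. The pigment becomes mottled or marbled, or the equator blurs, which usually signals deterioration.
2. The cell swells, goes soft or loses its round shape.
3. Yolk leaks from the injection site, which usually means a large leak current under clamp.

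Until the class, keep them at 16 to 18 °C in your usual medium, changing it daily and removing dead cells promptly so that they don't spoil their neighbours. If your handout shows a dark oocyte, tell the students that these are paler, so they don't reject good cells.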